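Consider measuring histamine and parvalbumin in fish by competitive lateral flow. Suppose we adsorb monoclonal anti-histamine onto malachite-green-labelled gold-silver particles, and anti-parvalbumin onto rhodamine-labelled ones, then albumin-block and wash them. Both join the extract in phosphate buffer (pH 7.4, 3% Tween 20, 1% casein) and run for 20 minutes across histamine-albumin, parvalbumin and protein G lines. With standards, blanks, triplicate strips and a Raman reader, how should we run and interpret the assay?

In this format, free analyte occupies its antibody and reduces capture at the matching line, so signal falls as concentration rises. Calibration works provided that standards and samples otherwise behave alike.

One concern is that a particle might stick to the wrong line. That error would not necessarily cancel against a blank, because a high level of one analyte leaves more of its particles travelling onward. However, the antibodies recognise unrelated targets, and albumin blocking, casein and 3% Tween all suppress nonspecific adhesion. More decisively, the particles carry different reporters. A stray malachite green particle on the parvalbumin line does not give a rhodamine spectrum. Cross-binding would have to be heavy enough to obstruct the line or overwhelm spectral separation, which is unlikely here. Running each particle alone once would confirm this.

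Fish extract also differs from buffer in protein, salt, viscosity and free histidine, which can affect flow and binding. The protein G line can reflect flow changes, but cannot correct altered antigen recognition. It also collects particles left over from the test lines, so it is not a strictly constant denominator. Preparing standards in equally diluted, low-analyte fish extract deals with these ordinary matrix effects.

The duplex assay should work as planned. Both particles should be mixed with every standard, blank and sample in fixed amounts, run for 20 minutes and read under identical conditions. Malachite green, near 1616 cm⁻¹, is measured at the histamine line, and rhodamine, near 1646 cm⁻¹, at the parvalbumin line, averaging several spots per line. Each signal is divided by its zero-analyte value and fitted against concentration with a four-parameter logistic curve. A weaker line means more of that analyte, and samples beyond the working range need dilution. A strip is valid only if both reporters appear at protein G.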